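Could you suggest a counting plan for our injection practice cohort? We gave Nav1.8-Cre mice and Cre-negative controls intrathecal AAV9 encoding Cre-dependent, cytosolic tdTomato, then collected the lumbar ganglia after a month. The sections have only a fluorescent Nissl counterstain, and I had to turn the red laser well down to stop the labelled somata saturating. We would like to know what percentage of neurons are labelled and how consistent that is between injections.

You can count straight from the native fluorescence. What decides it is that your reporter is a free cytosolic protein, bright enough to saturate the detector unaided. Protein-based counts become doubtful with weak constructs, such as fluorescently tagged GluCl given by this route, where even immunostained cells can merge into background. For those I would recommend hybridisation to the tag's mRNA with a negative-probe threshold. Your sections have signal to spare.

1. Choose one unsaturated imaging setting and use it for evenly spaced sections from matched ganglia.
2. Select neurons by their Nissl appearance with the red channel hidden, aiming for 300 or more per animal.
3. Reveal the red channel and apply a single threshold separating filled somata from unlabelled ones.
4. Express labelled neurons as a percentage of those selected, and plot every mouse to show the variation between injections.
5. Repeat this for your injected Cre-negative controls and report their value as leak.

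These percentages apply to the tdTomato vector, so measure expression afresh if you change the cargo.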